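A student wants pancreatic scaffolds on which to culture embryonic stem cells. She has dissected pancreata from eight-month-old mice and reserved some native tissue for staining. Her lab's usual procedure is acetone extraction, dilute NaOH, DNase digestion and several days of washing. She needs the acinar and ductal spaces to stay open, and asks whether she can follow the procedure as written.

She should follow the usual procedure and check the scaffolds against her native tissue.

**1. When would she need an extra step?**

She would need one if the pancreata came from embryos or newborns. Their matrix can collapse during even brief, dilute NaOH treatment, probably because it relies on cells for support. Such tissue is first stabilized, while intact, with the carbodiimide crosslinker EDC at 5 mM for 5 minutes.

**2. Which fact settles her case?**

Her donors are eight months old. Crosslinking already matters less by two weeks after birth, and these mice have fully mature matrix. The embryonic origin of the cells she will add later has no bearing on how the scaffold withstands extraction.

**3. How should she finish and check the preparation?**

After acetone, she should rinse, treat with NaOH just until the tissue is transparent, and rinse again before DNase and the final washes. Staining should confirm that nuclei, cytoplasm and E-cadherin are gone, and that continuous laminin and collagen IV surround open spaces.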